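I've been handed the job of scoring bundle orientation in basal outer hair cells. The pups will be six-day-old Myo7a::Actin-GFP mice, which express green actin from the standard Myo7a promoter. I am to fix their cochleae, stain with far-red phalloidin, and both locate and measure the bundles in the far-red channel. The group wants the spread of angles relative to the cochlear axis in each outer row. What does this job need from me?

I should run the protocol as written. The strain would be a problem if I were finding cells by GFP, because at day six its promoter leaves most outer hair cells unlabelled and the basal ones essentially dark. But my bundles will be found and measured with phalloidin, which binds their own filamentous actin whether or not the transgene is active. Promoter coverage cannot decide which cells enter my sample. I'll collect the far-red stacks, measure each bundle's angle against the cochlear axis and report the spread by row.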